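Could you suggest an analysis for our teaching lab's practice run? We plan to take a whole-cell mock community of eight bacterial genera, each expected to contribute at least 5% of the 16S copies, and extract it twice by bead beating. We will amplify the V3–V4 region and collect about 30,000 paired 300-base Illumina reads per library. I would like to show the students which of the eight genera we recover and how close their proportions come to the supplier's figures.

A standard comparison of observed and expected proportions will do the job.

Extra care over missing genera is needed with long-read 16S-ITS-23S amplicons, where an abundant genus can receive no reads despite being detected in other samples. That behaviour has little evidence behind it and varies between labs, so users of those workflows should test their own. You are sequencing short V3–V4 amplicons from bead-beaten DNA, an approach that recovers mock genera the long workflow misses. Here is the plan.

1. Carry an extraction blank and a no-template PCR control alongside the two extractions, because short-read 16S readily picks up background DNA.

2. Remove the primers and trim poor-quality ends. Leave enough length for the forward and reverse reads to overlap by at least 20 bases.

3. Denoise with DADA2, merge the pairs and remove chimeras, recording how many reads survive each stage.

4. Assign genera with a current 16S database and match the variants to the supplier's reference sequences. Reconcile any genus names that have changed.

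5. Divide each genus's count by the total retained bacterial reads in its library. Compare that fraction with the expected share of 16S copies, since genera differ in how many copies each cell carries.

6. Plot the two replicates beside the expected profile, and calculate the observed-to-expected ratio for each genus. Some departure from one is normal, because extraction and PCR favour some organisms over others.

7. Look for any unexpected genera in the blanks before discussing where they came from.

If all eight members appear near their expected levels in both libraries and the blanks show little background, count the run as a success. Your design needs no second sequencing method, so go ahead and present the proportions as usual.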